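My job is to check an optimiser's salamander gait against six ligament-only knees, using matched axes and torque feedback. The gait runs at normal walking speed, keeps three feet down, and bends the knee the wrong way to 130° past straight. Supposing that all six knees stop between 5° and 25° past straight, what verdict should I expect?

I would be using a handful of preparations to set a limit for living animals. Sampled extremes can fall short of real ones, and a walking salamander can pass cadaver hip limits by roughly 20°. Some walking knee poses escape the envelope as well.

That protects a gait only when its overshoot is of a size that variation could plausibly cover. This one would overshoot the loosest knee by 105°, about five times the whole spread, with the shank folded back towards the wrong side of the thigh. It is far beyond any plausible variation.

I expect a clear rejection. I'll run the usual comparison, report the excess beside the six limits, and discard the gait.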